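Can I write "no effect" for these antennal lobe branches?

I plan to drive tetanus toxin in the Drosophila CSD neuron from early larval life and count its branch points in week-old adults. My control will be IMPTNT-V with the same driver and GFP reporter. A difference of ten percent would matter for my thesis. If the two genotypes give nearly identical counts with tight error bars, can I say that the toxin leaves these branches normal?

Not from those two groups. The inactive toxin can itself slightly alter branching in this neuron, though the evidence is only a passing observation and the cause is unknown. Matching counts could mean that neither group changed or that both moved the same way.

Keep your control and add flies carrying just the driver and reporter. Rear all three together, score blind, and put confidence intervals on all three pairwise differences. Call the branches normal only if the interval for active toxin against reporter-only excludes a ten percent change in either direction.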